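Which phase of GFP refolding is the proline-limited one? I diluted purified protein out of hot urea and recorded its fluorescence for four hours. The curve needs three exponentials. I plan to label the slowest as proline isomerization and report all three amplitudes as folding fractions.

Your slowest phase may be chromophore maturation, which can appear without deliberate reduction and typically provides 10–20% of recovery near 0.02 min⁻¹. Proline-limited folding is about eight times faster.

Keep the third rate free. Denature the same variant with 5 mM dithionite, dilute into aerated buffer lacking dithionite, and fit one exponential. If that rate matches your third, report the phase separately as maturation and use A1/(A1 + A2) and A2/(A1 + A2) for the two faster amplitudes. The assignment remains an inference, which you can test by excluding oxygen.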